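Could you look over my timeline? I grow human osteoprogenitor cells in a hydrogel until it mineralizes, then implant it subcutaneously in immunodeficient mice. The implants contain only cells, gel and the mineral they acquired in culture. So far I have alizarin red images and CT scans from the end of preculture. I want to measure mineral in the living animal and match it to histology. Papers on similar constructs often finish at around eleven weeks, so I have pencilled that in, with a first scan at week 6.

Bring your endpoint forward to week 3, with scans at weeks 1, 2 and 3. You are adding no osteoinductive factor, and under the skin such gels can lose their mineral instead of gaining more. Little may remain from about week 5, before your first planned scan.

Next, check whether those papers used BMP-2. If they did, only their untreated controls are a guide for you. Should you need a target at eleven weeks, add BMP-2 at implantation, bearing in mind that the host may then contribute mineral.

To help early detection, include supersaturated calcium and phosphate during the first three days of osteogenic induction, and confirm CT visibility before surgery. Even a dense-looking gel may still resorb.

Finally, test the dates, because the supporting evidence is slim and donor, gel and mineral load may shift them. Image a few implants weekly through week 5, keeping one threshold and a hydroxyapatite phantom throughout. Track mineralized volume times mean density as a fraction of each implant's baseline. Harvest before that fraction falls substantially, and verify mineral in sections.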